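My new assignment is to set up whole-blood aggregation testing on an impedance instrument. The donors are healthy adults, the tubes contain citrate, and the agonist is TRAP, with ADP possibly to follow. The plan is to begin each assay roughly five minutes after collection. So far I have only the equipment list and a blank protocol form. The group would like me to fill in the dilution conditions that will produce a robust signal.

These readings come from platelets building up on electrodes in diluted blood and raising the impedance. Citrate has bound much of the calcium they use, so a calcium diluent looks like an easy gain. But that gain depends on the blood having rested. Five minutes after collection, I should expect TRAP aggregation with calcium to be nearly a third short of its later value. With saline alone it is already at full strength, which apparently reverses their order.

So I must settle the timing before the diluent. If five minutes stands, I will use 300 µL of warm plain saline (9.0 g/L NaCl) per 300 µL of blood, incubate for three minutes at 37 °C, add TRAP-6 to 32 µM and record for six minutes. If we can wait 30–120 minutes, which is better for routine work, I will include 3 mM CaCl₂ in the saline. ADP needs the half-hour wait regardless.

This rests on little evidence, and the crossover time is unknown. I will run several donors with both diluents at five and 30 minutes and put confidence intervals on the mean paired differences.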